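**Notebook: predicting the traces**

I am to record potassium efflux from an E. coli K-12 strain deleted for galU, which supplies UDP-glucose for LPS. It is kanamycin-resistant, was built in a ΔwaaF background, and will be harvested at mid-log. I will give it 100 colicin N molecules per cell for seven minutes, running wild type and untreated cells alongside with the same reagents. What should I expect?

A dead colicin stock could fake resistance, but the wild-type run will reveal that.

What makes me pause is relying on a mutation that may merely reduce its product, since a small remnant can give a large signal. Gene edits near a start codon can similarly leave protein, probably through translation starting downstream. ΔgalU alone responds nearly like wild type, probably because some glucose still reaches LPS.

For that to happen, though, the glucose needs somewhere to attach. WaaF adds the heptose that carries it, and this strain has no WaaF. Leftover precursor cannot build the receptor.

So I expect a flat trace, as ΔwaaF alone gives at this dose, and clear efflux from wild type. I will proceed as planned, zeroing at addition, subtracting untreated drift, and comparing initial slopes over three independent runs.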